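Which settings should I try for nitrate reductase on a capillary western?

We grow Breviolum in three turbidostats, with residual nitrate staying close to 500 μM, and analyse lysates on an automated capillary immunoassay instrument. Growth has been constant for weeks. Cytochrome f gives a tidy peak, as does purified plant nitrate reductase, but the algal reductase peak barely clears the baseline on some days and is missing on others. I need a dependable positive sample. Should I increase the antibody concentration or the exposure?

Change how you prepare the cells first. A turbidostat holds them in steady, nitrate-rich growth, which is just when Breviolum may carry too little nitrate reductase to detect. Capillaries depend on the amount of antigen just as membranes do. Your flat traces are compatible with a healthy instrument and with cells that assimilate nitrate. To get a large peak, let the cells go short of nitrogen and then catch their response to its return.

Draw a batch from each vessel and reserve a portion as the replete comparison. Wash the rest into nitrogen-free medium in ordinary flasks and leave them for four days. Take a starved sample, then distribute each batch among 500 μM nitrate, 500 μM ammonium and continued starvation. Provide around 150 μmol photons per square metre per second, because cells induce poorly in the dark. Collect after three hours and again after six. The nitrate flasks should supply your positive sample.

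Use nitrate as the sole nitrogen source in those flasks. If half the nitrogen is ammonium, expect little more than the uninduced signal. Also lyse promptly, since the protein is lost within hours once nitrate is withdrawn. The timings come from conventional blots of very few strains, so try them on a small scale and adjust until you get a low starting value and a consistent increase.

Report the background-corrected reductase peak area divided by the cytochrome f area. On gels these proteins run near 110 and 32 kDa, but apparent sizes can shift in capillaries, so confirm your peak by peptide competition. Include the plant standard and an induced lysate in every run. If the standard fails, work on the assay. If it passes while induced lysates stay flat, look at the induction conditions, cell breakage and whether the antibody binds the algal protein.

Don't rely on mRNA to confirm the response, as it often barely changes. If you eventually want assimilation rates, add activity or isotope measurements, because the peak includes inactive enzyme.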